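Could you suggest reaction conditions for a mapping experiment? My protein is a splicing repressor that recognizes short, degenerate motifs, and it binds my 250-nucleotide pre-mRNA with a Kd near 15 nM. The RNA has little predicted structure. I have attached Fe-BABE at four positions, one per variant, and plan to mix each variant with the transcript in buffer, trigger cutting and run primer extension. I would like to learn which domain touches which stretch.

I would make two changes: include 9% (v/v) splicing-competent nuclear extract, and try 0.9 and 1.2 µM conjugate against 0.1 µM RNA. A repressor this tolerant can settle all along an exposed transcript, burying the informative cuts in background. The extract's own RNA-binding proteins probably compete it off the poor sites, so the map can sharpen despite some radical scavenging. A dose calculated from your Kd may be too low amid that competition.

Supplement your binding buffer with 1 mM ATP and 20 mM creatine phosphate, though their necessity is untested. Allow 30–45 minutes at 30°C and cool the tubes. Add fresh ascorbic acid to 5 mM and peroxide to 0.025%, leave on ice for 10 minutes, then quench and recover the RNA.

Your reference is mock-conjugated cysteine-free repressor in the same extract. Once lanes are scaled to unchanging bands, a doubling over that reference marks a strong cut. Repeat anything between 1.2-fold and twofold.

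Keep your buffer-only reactions alongside. Support for this approach is thin, so let reproducible ratios decide between them.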